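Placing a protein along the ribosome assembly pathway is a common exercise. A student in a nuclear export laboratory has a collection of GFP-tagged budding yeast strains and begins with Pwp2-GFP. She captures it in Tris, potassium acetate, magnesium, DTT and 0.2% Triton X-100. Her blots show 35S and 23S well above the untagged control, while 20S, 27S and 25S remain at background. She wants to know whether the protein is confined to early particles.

Missing precursors deserve suspicion when the bait is the exportin Crm1. A Tris, acetate, magnesium and Triton buffer can leave that protein on the beads with none of its pre-ribosomes, including its known export cargoes. Such experiments call for a phosphate and NaCl buffer containing EDTA, fluoride, vanadate and 0.2% NP-40.

Here the bait is Pwp2, an ordinary assembly factor of the 90S particle, for which the standard buffer works well. It has also brought down exactly the RNAs expected of it. Recovery of 35S and 23S shows that its associations survived the purification, and the lack of later species shows that the beads are not collecting ribosomal material indiscriminately.

The student should therefore read the blot in the usual way. She confirms that 20S, 27S and 25S are detectable in the input, expresses each recovered RNA as a fraction of its input, and repeats with an independent culture. She can then report that Pwp2 associates with early particles and is undetectable on later ones. Her buffer needs no change.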